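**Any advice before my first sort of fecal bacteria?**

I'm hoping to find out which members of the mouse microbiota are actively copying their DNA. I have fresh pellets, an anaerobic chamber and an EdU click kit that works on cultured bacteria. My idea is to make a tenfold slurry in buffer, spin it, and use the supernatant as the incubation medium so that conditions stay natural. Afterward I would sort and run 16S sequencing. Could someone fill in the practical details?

**Accepted answer**

Using the sample's own supernatant is nearly everyone's first instinct, but expect almost no labeled cells from it. At that dilution it probably can't support replication, although the cause is unconfirmed. Extra buffer is unlikely to help, and extra sorter time just collects background.

What you need is broth. Equal parts supernatant and reduced BHI label roughly as well as BHI alone, and labeling falls off with more supernatant than that.

Inside the chamber, break up fresh pellets 1:10 in PBS reduced with 1 mg/mL L-cysteine. Spin out debris for one minute at 700 × g, then bring down the bacteria for three minutes at 6,000 × g. Blend the saved liquid 1:1 with autoclaved, reduced BHI plus hemin. Wash the bacteria, resuspend them in reduced PBS, and dilute them tenfold into your blend.

Allow three hours at 37°C with 20 µM EdU. Shortening this weakens the signal, while more EdU buys little. Fix with 40% ethanol, click on 5 µM far-red azide, wash, and counterstain with SYBR Green.

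Carry two extra tubes through everything. One lacks EdU, and you subtract its positive share of DNA-stained cells from your sample's. The other uses pure broth. If it alone lights up, your chemistry works and your medium needs attention.

Measure the corrected share before booking, because cohorts differ. Divide the number of cells you want by the product of that share, event rate and recovery to get the time.

Send off the positives, sheath fluid, starting material and whole incubated sample. The last is your reference for enrichment, since handling shifts composition.

Describe your findings as replication potential in this medium. Abundant fast growers are favored, and dark cells may still be dividing. The recipe has only been established for healthy mice in one lab, so for other material try 0, 25, 50, 75 and 100% broth and keep the lowest that matches pure broth.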